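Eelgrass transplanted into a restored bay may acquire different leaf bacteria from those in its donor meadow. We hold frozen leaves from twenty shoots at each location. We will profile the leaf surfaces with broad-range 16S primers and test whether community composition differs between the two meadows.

Bacteria will be detached before lysis, because swabbing can break leaf cells and release amplifiable chloroplast DNA. Leaves will shake for two hours (25 °C, 180 rpm) in sterile phosphate-buffered saline containing 1% detergent–enzyme biofilm remover. We will sediment debris for 15 minutes at 300 × g, then centrifuge the supernatant for 10 minutes at 10,000 × g and 4 °C. Pellets will undergo bead-free extraction to limit host carryover. This seaweed procedure is unproven for eelgrass, so we will first compare its chloroplast fraction and bacterial read count with those of swabs, in triplicate.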